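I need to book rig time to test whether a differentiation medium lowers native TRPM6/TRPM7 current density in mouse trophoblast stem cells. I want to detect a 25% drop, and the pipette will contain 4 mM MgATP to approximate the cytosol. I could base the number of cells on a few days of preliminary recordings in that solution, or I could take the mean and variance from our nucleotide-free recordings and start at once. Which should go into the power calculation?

I'll use recordings in the final solution. The nucleotide-free figures would be tempting if I went by heteromers overexpressed in HEK 293 cells, which are insensitive to MgATP. But native TRPM6 in my cells only moves the IC50 from 1.5 mM to about 3.2 mM.

Assuming complete block at saturation, the fraction left is 1 / (1 + ([MgATP]/3.2)^1.8), with MgATP in mM. That gives about 40% at 4 mM. My treatment effect would shrink in pA/pF, while leak and recording noise need not shrink with it, so the old figures could leave me short of cells.

The curve applies to 120 mM Cs-glutamate, 8 mM NaCl, 10 mM HEPES and 2.7 mM EDTA at pH 7.2. I'll interleave a few cells in that solution at 0 and 5 mM MgATP, calculated in WebMaxC, and read +80 mV current at 400 seconds. If the fraction left is far from 30%, I'll titrate and fit my own curve. Then I'll measure the mean and variance at 4 mM and book the rig from those.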